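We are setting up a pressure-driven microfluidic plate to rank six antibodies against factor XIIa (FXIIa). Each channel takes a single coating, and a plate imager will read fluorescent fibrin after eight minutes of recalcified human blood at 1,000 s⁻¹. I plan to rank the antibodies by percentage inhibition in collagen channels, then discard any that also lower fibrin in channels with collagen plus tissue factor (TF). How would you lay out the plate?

The fibrin in each channel reflects every source of thrombin at work there, and immobilised TF leaves room for FXIIa to contribute. On coated spots perfused with human blood at your shear, the FXIIa blocker corn trypsin inhibitor (CTI) removes more fibrin, in absolute terms, on collagen/TF than on collagen alone, which barely clots. Your rule could therefore discard good antibodies while ranking the rest on a signal close to background.

Results differ between labs, and the effect may not carry over to fully coated channels or to antibodies, so start with this layout and verify it.

1. Coat channels with collagen I at 50 µg/mL and overlay half of them with 500 pM TF. This recipe comes from 2 µL spots, so your TF density may differ.
2. Collect blood from about three donors into citrate with and without 40 µg/mL CTI. Recalcify it and run both coatings in duplicate.
3. Subtract fibrin with CTI from untreated fibrin for each coating. See whether the drop is larger with TF, by more than the variation between duplicates.
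4. For the screen, give every donor four reference conditions: untreated, CTI, 1 µM inactivated factor VIIa, and both blockers. With TF, expect inactivated factor VIIa to suppress fibrin strongly and the pair to suppress it more than either alone.
5. Put the antibodies in the collection tubes, just as you do CTI, so that timing cannot favour one blocker.
6. Report baselines and absolute reductions. Percentages mislead when there is hardly any fibrin to remove.

Drop the discard rule, because inhibition on TF does not by itself show an off-target action. Unless step 3 contradicts the expected pattern, use the collagen/TF channels as a primary basis for your ranking.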